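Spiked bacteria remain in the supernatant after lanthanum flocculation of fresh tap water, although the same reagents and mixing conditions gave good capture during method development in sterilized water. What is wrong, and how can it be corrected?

The likeliest fix is to dissolve sodium bicarbonate in the sample to 20 mM (1.68 g/L) before adding lanthanum chloride to 0.2 mM. Capture depends largely on lanthanum precipitating as carbonate, hydroxide or phosphate and sweeping cells down. Fresh tap water can fail where autoclaved water works, probably from insufficient alkalinity, though the mechanism is uncertain. Adjusting pH between 7 and 9 is unlikely to help, and don't assume that a much smaller bicarbonate dose will do.

If your sterilized water came from another source, or the spike carried more PBS during development, the balance between lanthanum and precipitating ions may have changed too. Organic matter and polyphosphate corrosion inhibitors can also consume lanthanum or keep particles dispersed. If bicarbonate isn't enough, try two and four times your lanthanum dose, keeping the bicarbonate in.

The third possibility is that floc forms but stays suspended. Cold tap water flocculates slowly and releases bubbles that lift floc as it warms. Let it reach room temperature and stir out the gas first, then settle longer or centrifuge.

One jar test should separate these. Run sterilized water alongside fresh water with 0, 10 or 20 mM bicarbonate, aerated at room temperature, or with bicarbonate and a double dose. Use the same saline-washed spike throughout, and count both supernatant and floc against a control without lanthanum. Little visible floc points to chemistry, while floating floc or a supernatant that clears on a brief, gentle spin points to settling. If you keep 10% of the volume and it holds about 10% of the cells, nothing was concentrated. Aim for over 60%, and check each target species, since some are captured poorly even with bicarbonate.

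Add about 20 mg/L sodium thiosulfate to every jar before spiking. Chlorine is an unlikely reason for cells staying suspended, but it can kill them or release DNA, distorting both plate counts and qPCR.

If capture remains poor, switch to filtration through a 0.2 or 0.45 µm membrane, which depends far less on water chemistry.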